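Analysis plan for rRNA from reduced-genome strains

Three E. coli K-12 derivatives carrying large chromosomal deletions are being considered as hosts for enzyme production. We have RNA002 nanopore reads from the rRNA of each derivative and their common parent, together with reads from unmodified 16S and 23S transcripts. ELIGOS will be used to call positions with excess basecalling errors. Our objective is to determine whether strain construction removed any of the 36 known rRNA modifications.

A conventional analysis would score each annotated site without a call as lost. This would assign about five false losses even to wild type. Excluding whole chemical classes would instead conceal real changes, so we will decide detectability separately for each position.

First, the parent will pass through the same pipeline as the derivatives, and its calls will define which sites can be assessed. We anticipate detecting 23S m6A2030 but missing 23S m6A1618, 16S m4Cm1402 and m5C at 16S C967, 16S C1407 and 23S C1962. Findings elsewhere are mixed, so the analyst must verify this pattern before scoring any derivative, and again after any change of chemistry or software.

Second, we will calculate the odds ratio as (native errors / native correct calls) divided by (control errors / control correct calls). Initial cutoffs will be at least 2.5 for this ratio and at most 0.00001 for adjusted P, with tuning on known parental sites.

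Third, each site will be inspected with roughly five flanking nucleotides on both sides, allowing for displaced signals such as that of m3U1498. Adjacent calls will not establish new sites, even if another caller agrees.

Fourth, uncalled sites with poor coverage or no parental call will be labelled undetermined and referred for mass spectrometry. Well-covered sites called only in the parent will become candidates. An absence at A2030 will thus suggest reduced RlmJ methylation, whereas one at A1618 will say nothing about RlmF.

Fifth, candidate error rates will be read semiquantitatively. Agreement with the transcript will support loss, an intermediate value will suggest partial modification, and agreement with the parent will suggest a threshold artefact.

Finally, we will examine the relevant gene and promoter, including rlmJ for A2030. A confirmed loss will require a suitable site-specific assay, such as SELECT or oligonucleotide mass spectrometry, with knockout and complemented controls where available.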